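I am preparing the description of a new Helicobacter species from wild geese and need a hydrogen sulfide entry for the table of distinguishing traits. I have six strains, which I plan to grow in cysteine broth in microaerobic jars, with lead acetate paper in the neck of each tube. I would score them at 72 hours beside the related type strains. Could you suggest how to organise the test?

Keep every tube that is negative at 72 hours and examine it again at five days, restoring the atmosphere after opening the jar. In Campylobacter fetus subsp. venerealis, some biovar intermedius isolates are negative at the standard reading, and most of those become positive by day five. Whether your Helicobacter behaves similarly is unknown, but it is worth finding out before a minus sign becomes a diagnostic trait.

Confirm the identity and purity of each strain, and check that it grows in the broth. Put the type strains on the same schedule. Include sterile broth, a known non-producer and a known producer throughout. If either of the first two darkens its paper, or the producer does not, check cultures and reagents before using the results.

In subsp. venerealis, persistent negatives can be typed by L-cysteine transporter PCR, but you cannot assume that assay applies to another genus.

For your table, state the medium and give both readings. Enter strains that change as delayed positives, and enter those that stay white as "not detected within five days".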